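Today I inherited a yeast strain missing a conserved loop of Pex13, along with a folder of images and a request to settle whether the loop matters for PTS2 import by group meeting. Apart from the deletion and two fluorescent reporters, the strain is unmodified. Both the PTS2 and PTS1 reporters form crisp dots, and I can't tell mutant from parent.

Those dots form whenever enough Pex7 is available, and spare or newly made carrier could keep them bright despite broken recycling. I therefore can't call the loop dispensable yet. I'll lower Pex7 about tenfold in both strains with a tetracycline riboswitch, verify matching levels by blot, and make sure the parent still imports. Then I'll remeasure peroxisome-to-cytosol ratios. If only the mutant's PTS2 ratio falls, the loop matters when carrier is scarce. I'll also compare organelle-pellet Pex7 with total at native expression, since it might already be getting stuck.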